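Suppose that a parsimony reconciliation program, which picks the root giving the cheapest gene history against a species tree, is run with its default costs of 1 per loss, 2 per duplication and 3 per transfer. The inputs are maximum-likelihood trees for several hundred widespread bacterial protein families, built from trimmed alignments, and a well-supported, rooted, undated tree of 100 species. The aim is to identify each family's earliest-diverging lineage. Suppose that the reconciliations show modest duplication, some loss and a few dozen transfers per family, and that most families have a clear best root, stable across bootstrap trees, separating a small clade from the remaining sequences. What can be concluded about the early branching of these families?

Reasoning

What the program returns is the root with the lowest event cost. Reading that as the oldest split requires the cheapest history to be the real one, and requires the few events that distinguish competing roots to carry information about age.

Poor alignment or weak sequence signal could scramble the gene trees, but trimming and bootstrap stability make random error an unlikely explanation. A wrong species tree would affect every family, though I have no particular reason to doubt this one. The absence of dates permits some chronologically impossible transfers, which loosens the constraints but does not by itself explain the repeated small basal clades.

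The amount of transfer troubles me more. Three dozen transfers cost 108 units, while moving the root changes only the relationships along the path between the old and new positions. The winner may therefore be decided by a few events within a heavily rearranged history. Suppose a small group acquired its gene from a distant donor, so that its sequences truly nest among the donor's relatives. Rooting on that group can recast the transfer as an ancient divergence, saving three units at the price of perhaps a loss or two. With mostly vertical inheritance, this would disrupt many correct relationships and be heavily penalised. With dozens of transfers, the deep relationships may already conflict with the species tree, leaving little penalty. Each family offers many such candidates, and a small clade split from everything else is just what this would produce. Bootstrapping would not expose it, since each replicate retains the same transferred groups and is scored with the same costs.

These results do not establish that the small clades diverged first. I am fairly confident that there is a serious risk of systematic misrooting, although some roots may be right. I would treat early branching as unresolved, accepting a root only if it survives substantially different transfer costs and agrees with an independent method using branch lengths, such as minimal ancestor deviation.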